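Removing corrupted frames from a brain scan is meant to give cleaner estimates of how regions work together. Yet some people lose far more frames than others, and the estimates can track that loss, even when motion in the surviving frames suggests that all is well.

Electron microscopists meet a related difficulty with vimentin, a protein that zinc gathers into large bundles. Their sample grids show only scraps, probably because the bundles fail to stick or wash away. In both cases, inspecting what was kept conceals an uneven loss.

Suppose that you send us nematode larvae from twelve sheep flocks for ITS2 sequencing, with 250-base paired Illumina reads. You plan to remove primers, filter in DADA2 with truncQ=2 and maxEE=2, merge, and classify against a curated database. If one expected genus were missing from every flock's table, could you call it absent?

Your table would describe only reads that passed two selections, and any selection that favours some kinds of material distorts the mixture. Rejected reads are your deleted frames, and a genus that sequences badly would be your missing bundles. It would seem absent while the others gained share.

This happens in fungal ITS2, where quality collapses midway through the reads of certain genera, and filtering and merging can erase even a dominant one. Trimming each read first restores them. In nematodes it is only a suspicion, so we advise a test before you claim absence. Run paired-end Trimmomatic with SLIDINGWINDOW:5:20 before filtering, keep truncLen=0, and compare genus counts and raw-to-merged retention with your original analysis. Make sure that trimmed mates still overlap by 12 bases. Include a mock community containing the expected genus, which should show whether either workflow can recover it.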